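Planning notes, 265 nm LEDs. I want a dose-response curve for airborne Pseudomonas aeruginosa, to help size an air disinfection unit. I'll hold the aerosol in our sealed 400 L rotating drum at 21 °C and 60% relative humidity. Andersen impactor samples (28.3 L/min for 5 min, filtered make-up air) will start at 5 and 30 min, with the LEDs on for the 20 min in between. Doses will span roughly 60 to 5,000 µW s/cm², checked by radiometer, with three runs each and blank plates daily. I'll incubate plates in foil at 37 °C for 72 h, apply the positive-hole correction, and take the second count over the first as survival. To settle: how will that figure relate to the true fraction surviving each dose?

The ratio will understate true survival, reading at most about 70% of the correct value and probably less.

Each sample draws 141.5 L from a 400 L drum and replaces it with clean air. With good mixing, the concentration falls to exp(−141.5/400), or about 0.70, between equivalent points in the two samples. A dose that killed nothing would therefore appear to kill 30%. Cells also die and deposit during the 25 min between sample starts. Rotation limits settling, but Pseudomonas can lose appreciable viability in air, and I cannot predict that loss for this suspension.

These losses multiply the UV survival fraction. Dilution alone adds about 0.15 log of apparent kill, which could swamp the real effect at the lowest doses and lead me to undersize the unit. Radiometer checks and blank plates will not reveal it.

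I will add LED-off runs each day with identical timing, humidity and sampling, then divide each irradiated ratio by the matching dark ratio. The dose-response curve will be fitted to those corrected values.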